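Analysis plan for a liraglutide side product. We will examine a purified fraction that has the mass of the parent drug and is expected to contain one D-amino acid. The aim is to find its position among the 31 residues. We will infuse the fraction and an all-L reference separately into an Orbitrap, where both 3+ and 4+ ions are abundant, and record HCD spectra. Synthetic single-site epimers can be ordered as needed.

We will isolate 4+. Fragment coverage will not guide this choice, because 3+ yields a complete fragment set without revealing D sites. Normalised collision energy will start at 20% and be tuned within 15–30% for contrast with the reference.

For each sample we will record 20 spectra, match b and y ions within 10 ppm with charges kept separate, and divide each intensity by the total matched intensity. After subtracting the reference, we will t-test the differences and plot the doubly charged y ions along the sequence. A significant gain in y(n) nominates residues 31 − n and 30 − n.

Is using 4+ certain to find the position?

No. It marks single sites within positions 11–21, but gives no clear marker for 1, 2, 6, 9 or 30. The rule for nominating residues also rests on only a few known sites.

We will therefore assign a position only after confirmation against synthetic epimers of the candidates. A flat profile will be reported as unresolved, and the fraction will go to another method.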